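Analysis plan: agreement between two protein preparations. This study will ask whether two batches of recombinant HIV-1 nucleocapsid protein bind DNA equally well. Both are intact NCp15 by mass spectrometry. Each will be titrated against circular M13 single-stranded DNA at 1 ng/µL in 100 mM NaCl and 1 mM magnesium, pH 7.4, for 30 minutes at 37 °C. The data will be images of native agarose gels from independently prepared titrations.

Binding is conventionally scored as retardation, which fails when a protein shrinks DNA enough to make it run faster. Mature NCp7 does this near saturation on dilute single-stranded circles with magnesium. These batches are the precursor NCp15, which coats and retards such circles, so we will use conventional scoring.

1. We will express each dose as both a concentration and a protein-to-nucleotide ratio, taking 1 ng/µL DNA as about 3 µM nucleotides. Both batches will use the same DNA stock and the same doses, from zero through saturation.

2. Paired titrations will share a 25 cm, 1% agarose gel in 0.5× TBE, run at 3 V/cm for 17–18 hours and stained afterwards.

3. Protein-free lanes will define the position of free circles. Any linear contaminant will be noted before the other lanes are read.

4. After subtracting background, we will trace each whole lane and assign slower bands to coated DNA. An unmoved band will be recorded as having no detectable shift and judged against the rest of the series.

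5. Retardation will be calculated as one minus the ratio of the band's migration distance to that of free DNA. This suits a long circle, which carries many proteins and can slow gradually as it fills.

6. Trailing smears and material in the wells will be reported separately as probable aggregates. Lanes without a distinct band will not contribute a distance.

7. We will plot retardation against protein concentration and estimate the dose giving half the plateau value. This is an operational midpoint for these conditions and will not be reported as a dissociation constant. If no plateau is reached, we will compare retardation at matched doses.

8. We will report the ratio of the two midpoints, with a confidence interval from the independent repeats. The batches will be accepted as interchangeable if that interval lies within a tolerance fixed before the gels are run.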